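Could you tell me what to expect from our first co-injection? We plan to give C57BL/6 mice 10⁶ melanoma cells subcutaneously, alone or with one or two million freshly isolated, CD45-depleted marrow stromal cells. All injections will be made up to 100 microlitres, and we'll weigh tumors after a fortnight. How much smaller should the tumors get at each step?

Unequal injection volumes won't muddy the comparison, since you've matched them.

I'd look instead at where your series begins. Both doses are large, and you're picturing a staircase on which each addition does more. Some biological effects peak at small amounts and then decline, so a series that starts high sees only the tail. Your lowest dose already equals the tumor cell number. You may well see a slight reduction there and none at two million, and dismiss the first as noise.

Fresh marrow stroma can suppress clearly at one cell per ten tumor cells while losing that effect at the doses you've chosen. Why remains open, and not every lab finds the same, so treat my forecast as something to test. Add a group receiving 10⁵ stromal cells and make it your main comparison with tumor alone. Keep 10⁶ melanoma cells in all four groups, use about twelve mice in each, and repeat whichever ratio does best with a new marrow preparation.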